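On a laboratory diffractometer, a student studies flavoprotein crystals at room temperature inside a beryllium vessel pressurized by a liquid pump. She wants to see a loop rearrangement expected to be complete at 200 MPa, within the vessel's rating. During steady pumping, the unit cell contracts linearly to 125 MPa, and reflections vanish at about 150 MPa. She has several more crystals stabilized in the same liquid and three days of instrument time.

Question 1. Why is pumping straight to 200 MPa and waiting there a poor first choice?

Answer. Crossing the transition quickly may produce a patchwork of conformers that ruins crystalline order, with no assurance of recovery. That problem belongs to the lattice, so it can arise in a pumped vessel just as between diamond anvils.

Question 2. How should she schedule the next crystal?

Answer. The long pause should come before the transition. She should stop around 100 MPa, roughly two-thirds of the failure pressure and inside the linear region, and stay there for 12–16 hours. Weaker reflections are no reason to abandon it. Next day she should verify the pressure, step up to 200 MPa, and measure once pressure and lattice constants hold steady.

Question 3. How will she know whether it worked?

Answer. She should look for usable reflections above 150 MPa and a break, in either direction, in the volume–pressure plot. Success is uncertain because experience is limited to one protein. After a failure, she should lengthen the pause or change its pressure with a fresh sample.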